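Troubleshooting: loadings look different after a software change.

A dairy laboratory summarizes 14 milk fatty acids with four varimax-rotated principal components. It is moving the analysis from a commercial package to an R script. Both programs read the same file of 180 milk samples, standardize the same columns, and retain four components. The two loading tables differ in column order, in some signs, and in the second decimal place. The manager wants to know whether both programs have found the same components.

Align the two tables and compare them by Tucker congruence, as usual.

That comparison misleads when the tables come from different groups of samples, such as different herds. Each PCA then absorbs its own noise, and rotation may mix shared components with those specific to one group. Even an exactly shared component often misses .95, so you would fit the groups jointly, force some loadings to be identical, and see how little fit is lost.

Here both programs read one file. The noise is identical, and there are no group-specific components. The solutions should span the same space to numerical precision, so a direct comparison is enough.

1. Export both loading matrices at full precision, with the fatty acids in the same order. Call the old matrix A and the new one B.

2. Confirm that they use the same scaling. Some programs report unit-length eigenvectors, while others multiply them by the square roots of the eigenvalues.

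3. Compute the singular value decomposition BᵀA = UDVᵀ and replace B with BUVᵀ. This Procrustes rotation removes differences of order, sign, and orientation.

4. For each pair of matching columns a and b, calculate the congruence Σab/√(Σa²·Σb²). Expect essentially 1, well above the customary .95.

5. Check that the total variance explained by the four components also agrees.

If these checks pass, accept that both programs have found the same solution. Signs and column order are arbitrary, and small numerical differences usually come from varimax settings. Match the Kaiser normalization option and convergence tolerance if new reports must reproduce old ones.

If a check fails, treat it as a real processing difference, since sampling cannot explain it. Look at the handling of missing values and whether one program defaults to factor analysis, then correct the setting and compare again.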